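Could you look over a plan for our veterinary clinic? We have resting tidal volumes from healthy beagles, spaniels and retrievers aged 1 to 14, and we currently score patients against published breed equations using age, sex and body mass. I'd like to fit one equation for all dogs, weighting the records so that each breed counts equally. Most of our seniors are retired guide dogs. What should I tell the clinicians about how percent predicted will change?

Start by counting dogs by breed, sex and age band, because your seniors are probably mostly retrievers. Within each band, a breed's share is its statistical weight × its count, divided by the sum of those products. One weight per breed balances the totals, but retrievers can still dominate old age. The fit may then treat a breed difference as an effect of aging, and a newly fitted curve can run outside all three published ones.

Human spirometry offers a warning. At average height, the pooled GLI 2023 prediction for forced vital capacity passes even the highest GLI 2012 prediction, the European one, at about 78 in women and 91 in men, lowering percent predicted thereafter. Changing group composition is the likely, though unconfirmed, cause.

Those ages won't transfer to dogs, so plot your new and old predictions across your ages and body masses, separately by sex, and mark any crossings. Give the clinicians a table by breed and age, using new percent predicted = old percent predicted × old prediction / new prediction. Also score patients against the average of the three published curves, and report both results wherever the interpretation differs.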